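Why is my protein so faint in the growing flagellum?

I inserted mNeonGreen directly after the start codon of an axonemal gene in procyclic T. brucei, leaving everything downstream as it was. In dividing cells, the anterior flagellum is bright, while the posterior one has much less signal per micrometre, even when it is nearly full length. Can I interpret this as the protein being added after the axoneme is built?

Yes, your result supports late addition. The misleading case is a C-terminal fusion that lights both flagella evenly, because tagging that end can wipe out a preference for the older one, perhaps through loss of the regulatory 3′ untranslated region. Your insertion is N-terminal and keeps that region, and the preference is plainly visible. Since mNeonGreen matures quickly, delayed fluorescence is an unlikely explanation too. Go ahead and subtract background, divide new by old intensity per micrometre in each cell, and plot the ratio against new flagellum length.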